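Dear colleague,

Read hastily, the spectrum of a mutant photosynthetic complex can suggest that it has lost a built-in pigment. The normal sample may simply carry more loose pigment on its outside. Only differences that survive another gentle purification should be considered effects of the mutation.

Likewise, a bacterial protein that resists washing but emerges when the cell wall is digested seems chemically bonded to that wall. Digestion also frees trapped proteins, however, so the bond needs independent evidence. In each case, being measured together is mistaken for belonging together. Now to your project.

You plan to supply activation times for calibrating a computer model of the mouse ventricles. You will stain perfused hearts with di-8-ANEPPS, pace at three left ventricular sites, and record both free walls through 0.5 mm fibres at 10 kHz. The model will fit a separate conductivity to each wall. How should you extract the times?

Your fibres will measure the thin right wall together with some of what lies beneath. Septal light would be your loose pigment, entering the trace with nothing to mark it as foreign. Should it come late, the wall will seem late, and the model will assign it too low a conductivity.

Indeed, left ventricular pacing often gives right-sided upstrokes a slow second phase, probably from the septum, and half-amplitude timing then errs by around 2 ms. You can't repurify a heart, but you can favour the early signal. Classify the upstrokes before heavy filtering, and time them all by the Savitzky–Golay derivative peak on the initial rise. About half the error will remain. These sizes are too thinly supported to subtract as corrections, so check two-phase sites against unipolar electrograms before fitting them.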